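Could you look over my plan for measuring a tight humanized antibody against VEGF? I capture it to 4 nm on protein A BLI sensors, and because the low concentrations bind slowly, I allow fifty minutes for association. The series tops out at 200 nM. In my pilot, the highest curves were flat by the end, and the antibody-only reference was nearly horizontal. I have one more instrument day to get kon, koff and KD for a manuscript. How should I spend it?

Use the day to find out whether your antibody remains on the sensor once VEGF binds. Some antibodies are released faster as complexes, and the resulting loss can flatten a curve that should still be rising. A horizontal antibody-only reference says nothing about that process. Fitting such curves understates amplitudes and probably overstates observed rates.

In the morning, prepare three sensors at 4 nm. Place one in 200 nM VEGF, one in an unrelated protein and one in buffer. Add a sensor bearing an unrelated antibody in VEGF, and collect two hours of data.

At midday, view everything with subtraction turned off. Release is indicated if your antibody loses signal faster in VEGF than in buffer while the controls do not. Ending below the reference strengthens the case, but ending above it does not dismiss it.

In the afternoon, link the antibody covalently to amine-reactive sensors and run the full series. Report these constants if you saw release or the formats disagree. If there was no release and both shapes and constants agree, your original referencing can stand.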